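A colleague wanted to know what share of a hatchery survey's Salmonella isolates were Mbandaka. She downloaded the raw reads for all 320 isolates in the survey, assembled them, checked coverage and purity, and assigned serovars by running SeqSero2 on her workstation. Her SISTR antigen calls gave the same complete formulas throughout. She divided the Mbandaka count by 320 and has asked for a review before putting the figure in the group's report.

The calculation is appropriate. Public genomes need extra care when they are chosen or named using the database's precomputed serovar. Those entries can disagree systematically with a local run of the same program, letting a related serovar into the count. Filtering on them also misses true members filed under other names. Where such conflicts appear, they need an antigen-gene tree and genome clustering, since a nearest-reference cgMLST label can conceal an antigen difference.

Here, she took every isolate in the survey and generated the names from the reads herself. The database's serovar field affected neither the numerator nor the denominator. Her two sets of antigen calls also agree, leaving no disputed group for a tree to resolve.

She should report the proportion as calculated, together with the counts, accessions, software versions and settings. The text should describe the serovars as predicted from sequence and make clear that the figure is a share of the survey's isolates. No further typing is needed before it goes into the report.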